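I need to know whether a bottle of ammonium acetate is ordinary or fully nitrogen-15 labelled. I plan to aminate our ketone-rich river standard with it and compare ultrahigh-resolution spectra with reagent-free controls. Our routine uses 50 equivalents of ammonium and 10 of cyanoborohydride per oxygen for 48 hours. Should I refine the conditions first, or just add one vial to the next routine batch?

Confusion with carbon-13 peaks would be most people's worry, but your resolution separates those.

Your recipe does resemble those in which forcing a step lowers its yield. In river material, that dose gives roughly half the nitrogen-containing signal of 10 and 2 equivalents, for unknown reasons. Longer reaction is what improves conversion, at some cost in carbon.

To mislead you, though, the loss must affect the quantity that you interpret. You are asking where product peaks sit, and halving their height cannot move them. Plenty should remain visible.

Add the vial to the routine batch. Find peaks that are new relative to the controls, and measure their distance from their precursors. A gain of 1.0316 Da per ketone means ordinary ammonium, and a gain of 2.0287 Da means nitrogen-15. Confirm the spacing across several pairs, and mark the bottle.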